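Under a super-resolution microscope, a rare membrane protein shows up as a few dim specks. Their randomness probably lowers its correlation with a membrane marker, so cells containing more of the protein can appear to position it differently.

In neural recordings, a statistic used to find excitatory connections also rises when one cell's firing foretells another's silence. Unconnected pairs with that habit can outrank connected ones. Both numbers answer to more than the property they are taken to represent.

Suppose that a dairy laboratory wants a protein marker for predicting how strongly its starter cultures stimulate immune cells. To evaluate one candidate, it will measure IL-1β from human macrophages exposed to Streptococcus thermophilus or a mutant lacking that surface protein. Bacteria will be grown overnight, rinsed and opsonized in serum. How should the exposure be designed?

IL-1β may likewise answer to two things, with bacterial uptake standing where abundance and opposed firing stood. Greater ingestion of the mutant could obscure lost activity, and a useful marker would be rejected. Lower ingestion could oversell it.

The laboratory should therefore measure the intracellular dose, which equal inocula do not guarantee. It should allow 30 minutes of uptake, kill external bacteria for an hour, and plate washed, lysed cells, reserving parallel wells for IL-1β. Both strains need testing with and without opsonization. Since opsonization can itself reduce release, and external bacteria can trigger it, unequal counts alone explain nothing. Before attributing the outcome to uptake, it should titrate the inocula and compare release at matched intracellular loads.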